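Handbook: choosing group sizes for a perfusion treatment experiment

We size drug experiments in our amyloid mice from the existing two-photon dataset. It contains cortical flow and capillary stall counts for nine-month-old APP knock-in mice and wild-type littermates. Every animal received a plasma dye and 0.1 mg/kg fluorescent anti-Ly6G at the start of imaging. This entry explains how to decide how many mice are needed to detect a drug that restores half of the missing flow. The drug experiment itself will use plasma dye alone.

Most people would halve the archived genotype gap and enter it in a power calculator. That gap is probably too small. Even a non-depleting labelling dose of anti-Ly6G can raise flow in amyloid mice, probably by weakening neutrophil adhesion. Wild-types have few stalls to release, so identical injections do not cancel out. Because group size scales with the inverse square of the effect, a gap underestimated by half calls for about four times too many mice.

1. Obtain resting flow from antibody-free animals, or before injection. This is the deficit that the drug will act on.
2. Count baseline stalls as stationary shadows in the plasma dye, and add anti-Ly6G last to identify the cells. Later counts and durations may be low, even though some neutrophils remain stuck.
3. In age-matched mice of both genotypes, follow the same regions from before injection through the usual imaging period. Include vehicle or isotype groups, because flow drifts, and test the genotype-by-treatment interaction. Low-dose evidence is thin and laboratories disagree, so this checks whether our colony responds.
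4. To use the archive, calculate the untreated deficit as D ≈ 1 − (1 − d)(1 + w)/(1 + a). Here d is the archived fractional deficit, and a and w are the antibody-evoked fractional rises in knock-ins and wild-types. Propagate all three uncertainties, and compare D with the calibration animals' baseline deficit, since the two should agree.
5. Set the target difference to D/2 times untreated wild-type flow. Calculate group sizes across the plausible range of D, so that the plan reflects its uncertainty.
6. If calibration is impossible, label the archived value "deficit after anti-Ly6G, probably an underestimate" and treat the group size as provisional. Do not borrow a correction factor, because the response may differ with model and dose.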